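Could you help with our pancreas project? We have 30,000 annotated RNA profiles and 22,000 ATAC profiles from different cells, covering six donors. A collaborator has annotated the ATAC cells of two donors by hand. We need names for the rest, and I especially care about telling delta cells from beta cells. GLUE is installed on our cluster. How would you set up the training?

The usual instinct is to sharpen that boundary with an RNA-label classifier during training, but better RNA separation rarely means better ATAC labels. In GLUE, expect it to cost accuracy even for shared types.

Run the integration without labels, and afterward let each ATAC cell's 30 nearest RNA cells vote on its identity. Should you try supervision, tune its weight on one hand-annotated donor and judge it on the other, keeping seeds and voting unchanged. Switch only if mean per-type ATAC recall rises beyond the noise between runs.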